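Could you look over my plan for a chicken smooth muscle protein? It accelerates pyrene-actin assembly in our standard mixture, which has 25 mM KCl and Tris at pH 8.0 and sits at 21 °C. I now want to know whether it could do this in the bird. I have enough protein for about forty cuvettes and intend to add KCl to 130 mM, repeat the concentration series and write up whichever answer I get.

A flat concentration series from that experiment could make you call the protein inactive in muscle when it is only inactive in cool, alkaline, salty buffer. Salt screens electrostatic binding, whereas warmth and lower pH promote actin assembly. For activated talin-vinculin, that balance can separate undetectable nucleation from strong stimulation. The evidence is limited to mutants of that pair, so your protein needs its own test.

1. Move temperature, pH and salt together. For chicken cytoplasm, start near 41 °C and pH 7.0–7.2 with 100 mM KCl. Include 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. This choice matters most.
2. Buffer with MOPS adjusted at the working temperature. Tris falls about 0.03 pH units per degree, so warming yours would shift it by roughly 0.6. Preheat the solutions and measure the temperature in the cuvette.
3. Before spending protein, try actin alone at 1.5–2.5 µM. Expect faster spontaneous assembly, and dilute until you can resolve the lag.
4. Titrate your protein through the low micromolar range. Express each maximum slope relative to actin alone in that same warm mixture.
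5. Reserve a few cuvettes for your established low-salt assay, using the same aliquot. Failure there too points to the preparation. Seeds cannot replace this control, because they only show that the actin works.
6. If stimulation survives, increase KCl toward 150 mM without changing temperature or pH. If only the low-salt control responds, report no detectable stimulation under the chicken-like conditions tested.
7. Follow a positive result with TIRF filament counts to establish nucleation. Assess capping separately by elongation from about 100 pM spectrin-actin seeds, as it may tolerate more salt.
8. Repeat with profilin before suggesting a role in the bird, since much cellular monomer is bound to it.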